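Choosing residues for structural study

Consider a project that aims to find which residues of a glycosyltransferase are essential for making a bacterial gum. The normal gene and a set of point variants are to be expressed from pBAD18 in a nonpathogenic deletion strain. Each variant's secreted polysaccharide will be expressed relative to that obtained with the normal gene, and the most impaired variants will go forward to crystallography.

The whole ranking depends on a condition in which the normal gene rescues, and standard induction does not guarantee one. The putative glycosyltransferase EAMY_2231 of Erwinia amylovora restores secretion from uninduced pBAD18 but gives about mutant output when induced. Other enzymes need not follow suit, but if this one did, the reference would sit at background and the ratios would be meaningless.

Begin, therefore, by testing the normal gene with no arabinose and with 0.2% (w/v). Omit glucose, a repressing sugar for this promoter, and define background with the empty-vector mutant. Subtracting the uninduced culture as background could subtract the rescue itself.

When induced rescue is poor, grow the wild type with the gene or empty vector under both conditions. Less growth or less polysaccharide per cell density with the induced gene than with induced vector demonstrates harm, though not its cause. If neither condition rescues, intermediate doses or the native promoter are worth trying before any ranking.

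Assay the variants under both conditions, and rank them in the one where the normal gene reproducibly restores secretion.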